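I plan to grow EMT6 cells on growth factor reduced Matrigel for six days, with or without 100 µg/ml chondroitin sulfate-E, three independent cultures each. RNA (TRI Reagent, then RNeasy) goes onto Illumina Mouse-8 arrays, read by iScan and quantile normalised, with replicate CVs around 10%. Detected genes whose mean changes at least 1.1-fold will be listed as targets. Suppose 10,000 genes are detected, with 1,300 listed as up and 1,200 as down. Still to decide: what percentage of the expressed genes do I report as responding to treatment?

The obvious calculation is 2,500 listed genes out of 10,000 detected, or 25% responding, with 13% up and 12% down.

But how many genes would pass that cutoff if the treatment did nothing? With a CV of 10% and three cultures per group, the standard error of the difference between means is about 10% × √(2/3), or roughly 8%. A 1.1-fold change is only about 1.2 standard errors from zero. With approximately normal errors on the log scale, about 24% of unchanged genes will exceed that in one direction or the other. I should therefore expect roughly 2,400 listed genes from noise alone, about 1,200 each way, which is almost exactly my supposed result.

Quantile normalisation will not rescue this, because it aligns the overall intensity distributions while leaving scatter in individual genes. Nor can I subtract 2,400 and call the remaining 100 real, since a slight change in the assumed CV shifts the chance count by more than that.

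The trouble lies in how close the threshold is to the noise. A 1.8-fold change would be about seven standard errors from zero, and random variation would almost never produce it in a gene with this CV. Some true responders may well be on my list, but the counts cannot tell me which or how many.

I will instead analyse the log intensities with a moderated t-test, such as the one in limma, control the false discovery rate at 5%, and add a meaningful effect threshold such as 1.5-fold. I will report the percentage of detected genes that pass, together with those criteria. If changes as small as 10% matter, I will need many more cultures.

The 25% figure does not hold. It is about what two sets of untreated cultures would give, so these counts support no percentage of responding genes.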